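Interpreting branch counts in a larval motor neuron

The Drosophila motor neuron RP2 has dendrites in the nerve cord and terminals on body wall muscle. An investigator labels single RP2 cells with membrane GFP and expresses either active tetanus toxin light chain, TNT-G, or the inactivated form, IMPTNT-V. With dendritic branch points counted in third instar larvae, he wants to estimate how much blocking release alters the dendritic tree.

Consider what contributes to each mean. A cell carrying only driver and reporter makes R branch points on average. The inactivated construct adds some amount b, through residual activity or nonspecific effects, so I = R + b. The active construct adds a total amount a, so T = R + a.

Subtraction gives T − I = a − b. This equals the total change only when b is zero. If b is a fifth of a, a fifth of the change is hidden, and if b equals a, it all disappears. Two means cannot determine three unknowns, however precisely they are measured.

The solution is to measure R by raising reporter-only larvae alongside the others, with driver and background matched. Then a = T − R and b = I − R, while T − I gives what the active toxin adds beyond the control. Report each with a confidence interval, and neglect b only if its interval excludes values that matter. Analyze terminals separately.

Limited evidence from another cell type suggests that b can be small but nonzero. Its value in RP2 must be measured, especially if a is also small.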